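When does a tagged protein stop representing the original? In yeast rescue screens, extra copies of a gene can correct a defect only because the protein carries a foreign tail, whether from the vector or a detection tag. The mechanism is unknown, and the untagged gene does nothing.

In the parasite Toxoplasma, fusing a kinase to a fluorescent degradation tag can impair gliding before degradation is triggered, probably through bulk. Removing the kinase then seems harmless. In both cases, the attachment is an unacknowledged mutation.

Consider a worked case.

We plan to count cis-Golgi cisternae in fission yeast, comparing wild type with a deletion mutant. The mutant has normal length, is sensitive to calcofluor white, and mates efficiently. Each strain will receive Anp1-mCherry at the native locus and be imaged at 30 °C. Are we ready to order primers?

Anp1 would be the altered protein here, and it helps build a wall that calcofluor sensitivity suggests is already compromised. In normally growing budding yeast lacking Ecm9, tagged Anp1 or Mnn9 strains can be unobtainable, probably because the defects combine. Unlike the parallels, there is also a problem independent of tagging: both enzymes are depleted from that Golgi, which could mimic lost cisternae.

In fission yeast these are suspicions, but enough to revise the order. Choose a Golgi protein outside mannosylation, preferably one already tagged in this mutant, as Yol107w has been in ecm9Δ. Transform both strains alongside a locus known to tolerate tagging. Confirm colocalisation with Anp1 in wild type, and compare total and punctate fluorescence before counting.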